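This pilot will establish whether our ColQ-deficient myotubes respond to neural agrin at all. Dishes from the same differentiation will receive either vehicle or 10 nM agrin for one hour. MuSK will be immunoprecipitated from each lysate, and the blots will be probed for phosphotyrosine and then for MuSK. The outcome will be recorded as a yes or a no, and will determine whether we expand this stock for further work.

The analysis will be a direct comparison of treated and untreated lanes.

We considered whether a surface measurement is also required. It is required when the strength of activation is compared between genotypes. Cultured ColQ-deficient myotubes carry some 40% less surface MuSK than wild type despite a normal total, so their normal-looking phospho/total ratio conceals substantially greater phosphorylation calculated per surface receptor. Such a comparison calls for biotinylating parallel unstimulated dishes and reporting phosphorylation both overall and per surface MuSK.

This pilot asks only whether a response exists. A phospho-MuSK band that appears with agrin and is absent without it answers that question, however large or small the surface pool may be. Dividing by a surface level could neither create that band nor remove it.

We will first confirm from the MuSK reprobe that receptor was recovered comparably in both conditions, so that an empty vehicle lane is meaningful. We will then inspect the phosphotyrosine signal at the position of MuSK. If it is present in treated dishes alone, we will score the stock as responsive and expand it.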